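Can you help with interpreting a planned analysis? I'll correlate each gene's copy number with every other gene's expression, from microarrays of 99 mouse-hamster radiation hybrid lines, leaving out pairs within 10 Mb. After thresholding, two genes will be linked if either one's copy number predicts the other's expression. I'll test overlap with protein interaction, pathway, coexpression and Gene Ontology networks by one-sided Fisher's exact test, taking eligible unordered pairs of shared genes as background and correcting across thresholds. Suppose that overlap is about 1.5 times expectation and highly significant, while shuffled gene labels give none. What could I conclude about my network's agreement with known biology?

You could conclude that your network agrees with known biology modestly but well beyond chance: the pairs it links are about 50% more likely than eligible pairs in general to have a known relationship.

Collapsing directions could distort the significance if the edges and background were counted differently, for example by counting reciprocal links twice against a background of unordered pairs. Your design counts each pair once in both. Although each pair has two chances to pass the threshold, that simply increases the total number of edges, which Fisher's test conditions on. The shuffled labels also preserve the collapsed network's structure, including its hubs, and show no enrichment, so the collapsing is not creating the signal. Your 10 Mb exclusion removes trivial links between neighbours, and your correction covers the search across thresholds.

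Report the 1.5-fold enrichment alongside the corrected P value for each reference. It supports the claim that the network as a whole captures functional associations, with individual edges and their directions remaining candidates for follow-up.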